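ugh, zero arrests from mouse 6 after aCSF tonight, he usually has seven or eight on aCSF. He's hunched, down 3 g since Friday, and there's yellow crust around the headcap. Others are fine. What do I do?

Call the on-call vet now, and take him off the experiment. This looks most like an infection under the headcap, possibly tracking down the cannula. Sick mice often stop having arrests, and hunching with 3 g lost (around 10% for a typical adult) shouldn't wait until morning.

While you wait:

- Put him in a clean cage, half on a low heat pad, with wet chow and gel on the floor.
- If your protocol or the vet allows, give 0.5 to 1 mL of warm sterile saline subcutaneously. Ask about pain relief and antibiotics, and hold NSAIDs until then, since he may be dehydrated.
- Look for pus, swelling or a loose cap, and take a photo. Leave the dummy in and don't flush the cannula. The vet may want a swab before you clean the margin.
- Compare his loss from baseline with your humane endpoint, commonly 15 to 20%, though clinical signs alone can meet it.

If he is alert and the cap is firm, it may be a treatable wound infection, and he should start improving within a day or two of treatment. Recheck him later tonight and first thing tomorrow, then weigh him daily. Circling, head tilt, seizures, labored breathing or poor responsiveness call for euthanasia tonight. A loose cap with pus beneath it, or continued decline on treatment, usually means euthanasia too. If it comes to that, save the brain to check for an abscess and confirm placement.

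Log tonight's session as excluded for illness, and review his last few sessions and weights for an earlier decline. His previous data may well be usable.

With the others well, the problem is probably local to his implant. Still, weigh them and check their caps tonight, especially any infused after him with the same injector. Before the next session, sterilize or replace the injectors and tubing and make fresh, sterile-filtered aCSF, keeping the old aliquot in case the vet wants it cultured.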